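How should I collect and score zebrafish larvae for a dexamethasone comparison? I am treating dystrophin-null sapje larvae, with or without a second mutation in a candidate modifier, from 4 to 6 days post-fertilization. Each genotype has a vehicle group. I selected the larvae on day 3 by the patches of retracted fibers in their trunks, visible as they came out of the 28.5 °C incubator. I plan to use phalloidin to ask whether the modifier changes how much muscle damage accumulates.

Fix the larvae directly at the end of treatment, handling every group in the same gentle way.

Direct fixation can mislead when steroid-treated muscle is weakened but still attached, probably because the larvae swim so little. In that case, an hour awake at 39 °C can expose the weakness. Your fish already had retracted fibers under ordinary rearing conditions, so there is damage to count. Heating would add fresh injury to the accumulated damage you want to measure, and could push all groups toward the top of the scale.

1. Keep all four groups at 28.5 °C, with matched density, volume, and solvent concentration. Aim for at least 20 larvae per group across three independent experiments, and apply the same selection rule to both genotypes.
2. Record deaths throughout treatment. Losing the worst affected larvae can make a group look healthier than it is.
3. On day 6, anesthetize in 0.2 mg/mL tricaine and transfer promptly to 4% paraformaldehyde. Leave them at 4 °C for at least 18 hours.
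4. Wash, permeabilize, and stain with fluorescent phalloidin, processing the groups together. Image the same range of somites to the same depth in each fish.
5. Have someone code the files. Count detached fibers per larva, looking for curled stumps and the gaps they leave at somite boundaries.
6. Assign severity classes chosen before unblinding. Classes of 0, 1–6, and 7 or more may be too low for sapje, so check on a few spare larvae whether you need higher cutoffs.
7. Compare the class distributions by chi-square test, using an exact test if counts are sparse. Check that the direction of any difference holds across experiments.

A genotype difference in the vehicle groups means the modifier acts even without dexamethasone. Report your outcome as spontaneous fiber detachment among larvae already affected on day 3.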